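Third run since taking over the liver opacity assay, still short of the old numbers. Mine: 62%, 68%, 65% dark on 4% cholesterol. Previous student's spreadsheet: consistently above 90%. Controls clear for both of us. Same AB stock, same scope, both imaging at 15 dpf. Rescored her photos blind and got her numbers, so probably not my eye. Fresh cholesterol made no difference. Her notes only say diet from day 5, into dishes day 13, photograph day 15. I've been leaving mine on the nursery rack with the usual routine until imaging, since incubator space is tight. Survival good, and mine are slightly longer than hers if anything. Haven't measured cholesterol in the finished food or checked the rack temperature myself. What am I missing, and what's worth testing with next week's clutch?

You're probably missing a two-day fast. "Into dishes day 13" likely meant no food, while yours keep eating, which also fits their extra length. Cholesterol-fed livers darken more consistently with fasting, possibly because fat moves in from other tissues. Allow the full 48 hours, as one day often isn't enough. Ask her if you can.

Split next week's clutch at day 13, with plain-diet controls for each group, and score blind at day 15:

- Leave one group feeding on the rack.
- Put one in clean dishes in the incubator, unfed.
- Put one in a clean rack tank marked "do not feed".

If both unfed groups reach 90%, you don't need incubator space. If only the dishes do, compare water temperatures. If neither does, check whether the nursery routine adds other food that dilutes your diet, then measure its cholesterol.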